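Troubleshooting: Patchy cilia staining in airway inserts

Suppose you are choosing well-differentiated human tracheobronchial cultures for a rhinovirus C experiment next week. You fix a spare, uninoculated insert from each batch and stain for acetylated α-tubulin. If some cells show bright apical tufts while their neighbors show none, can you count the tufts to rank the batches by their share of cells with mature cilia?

Yes. Tuft counts mislead when they are used to assign lineage to infected cells. Rhinovirus C replicates mainly in FOXJ1-positive airway cells, only some of which are tufted. That finding is image-based and differs among labs, so people typing infected cells use FOXJ1 and check it in their own cultures. Your inserts have had no virus, and you are counting mature cilia, so cells that have yet to grow them are rightly excluded. Divide tufted cells by total surface cells and rank the batches on that fraction.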